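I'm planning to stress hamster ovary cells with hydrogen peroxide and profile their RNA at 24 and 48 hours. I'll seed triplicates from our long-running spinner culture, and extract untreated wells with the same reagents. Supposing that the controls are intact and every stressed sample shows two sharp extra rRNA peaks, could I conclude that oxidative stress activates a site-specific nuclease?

Most people would suspect RNase in your reagents, but that should damage the controls too.

I'm more interested in the single old culture behind every well, since replication repeats a stock's oddities along with its real responses. A wheat mapping line that secretly retains a piece of chromosome tip misplaces the same markers however often you extract its DNA.

Your hidden extra could be Mycoplasma. In doxorubicin-treated ovarian cancer cells, it can replace the diffuse rRNA breakdown of clean cultures with discrete bands, without spoiling untreated traces. That isn't established for peroxide or hamster cells, but it would make degradation look misleadingly specific.

Infer no nuclease until you've tested the experimental cultures for Mycoplasma by PCR. If they're infected, repeat with clean or cured and retested cells. Should the peaks give way to a smear, infection is implicated, and the smear is probably your real response. Should they persist, specific cleavage is worth pursuing.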